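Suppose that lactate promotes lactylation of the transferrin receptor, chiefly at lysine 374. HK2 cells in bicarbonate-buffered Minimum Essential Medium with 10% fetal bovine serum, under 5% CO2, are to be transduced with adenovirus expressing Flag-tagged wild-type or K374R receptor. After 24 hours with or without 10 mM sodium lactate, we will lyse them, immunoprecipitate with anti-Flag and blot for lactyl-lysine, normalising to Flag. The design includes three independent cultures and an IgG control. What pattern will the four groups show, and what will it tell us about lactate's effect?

Could the added lactate acidify the medium and change lactylation through pH instead? That would be a concern with lactic acid, but sodium lactate is the conjugate base and brings no acid with it. Its pKa is about 3.9, so it stays almost entirely ionised at pH 7.4, and the medium is also buffered by bicarbonate under 5% CO2. Any pH shift should be far too small to explain the result.

Untreated cells make their own lactate, so the wild-type receptor should show a basal lactyl-lysine signal, which will rise clearly with treatment. Arginine cannot be lactylated as lysine is, so K374R should give a weaker basal signal and little increase, with any remainder attributable to minor sites. The IgG control should show no receptor band, and normalising to Flag accounts for differences in expression and recovery.

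Wild type plus lactate will therefore be highest, untreated wild type lower, and both mutant groups low. This indicates that lactate increases transferrin receptor lactylation, and that most of the increase depends on lysine 374.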